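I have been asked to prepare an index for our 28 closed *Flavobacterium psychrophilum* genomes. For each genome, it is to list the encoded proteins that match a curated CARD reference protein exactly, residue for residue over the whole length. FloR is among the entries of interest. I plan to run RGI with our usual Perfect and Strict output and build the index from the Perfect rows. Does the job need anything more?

Seeing floR and this species together reminds me that RGI can leave a real carrier off its list. The online versions of 2023 and 2024 class a full-length variant with about 99% identity as Loose, since its bitscore is about 1% under the cutoff of 750. With no nudging, it is absent from Perfect and Strict output. That matters when the question is whether a genome carries the gene. For that question I would test a known carrier and, if it were missed, try Loose hits judged by identity and coverage, with ResFinder as a second opinion.

My index, though, asks for exact matches over the whole protein. A variant at 99% identity fails that definition whichever category it lands in. Showing it as Loose or promoting it to Strict would add no eligible entry. The Perfect category already answers the question I was given.

The work is therefore routine.

1. I'll record the RGI version and CARD release, since an exact match is defined against a particular set of references.

2. I'll run all 28 assemblies with the same settings and confirm that each run finishes, so that a failed job cannot pass for an empty result.

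3. I'll keep the Perfect rows and confirm that they show 100% identity across the full reference length.

4. I'll enter the genome, coordinates, gene name and CARD accession for each match. Genomes with no qualifying protein will stay in the index, marked as having no exact match.

5. I'll title the table "Exact matches to curated CARD proteins", so that it says precisely what was counted.

There is no reason to add a Loose search or another program for this task. I'll go ahead with the usual run and build the index from the Perfect hits.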